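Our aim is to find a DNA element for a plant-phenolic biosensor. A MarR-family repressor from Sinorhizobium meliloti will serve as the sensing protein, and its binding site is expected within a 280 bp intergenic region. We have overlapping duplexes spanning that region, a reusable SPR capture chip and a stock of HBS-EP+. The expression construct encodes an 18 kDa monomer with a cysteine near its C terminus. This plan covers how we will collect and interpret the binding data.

The decision that most affects the map is to keep the protein reduced from the first injection. HBS-EP+ alone allows oxidation, and a cysteine that cannot reach its partner within a dimer may still bridge two dimers. Since SPR reports mass, linked protein could produce large responses across the whole region and conceal the element we need.

1. We will confirm the cysteine count in the complete construct and purify the protein with 1 mM TCEP, without counting on carryover after dilution.
2. Running and dilution buffers will both contain 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and **fresh 1 mM DTT**.
3. Each duplex, plus an unrelated control, will receive 10, 100 and 1,000 nM protein. Occupancy at concentration C is C/(C + KD), so a low concentration alone could miss a weak site.
4. We will calculate Rmax = captured DNA response × (dimer mass/probe mass) × 0.78, then %Rmax = 100 × response/Rmax, using reference-subtracted responses from late in the injection. Values well above 100% will flag possible multimers or multiple sites.
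5. Positive duplexes will be truncated and aligned to define the element.

Should all duplexes respond, we will first pre-reduce the protein and rescreen in fresh DTT, holding concentration and salt constant and adding no competitor. A collapse to a few positives would implicate oxidation. We will also examine reduced, untreated and peroxide-treated samples by mass photometry for larger species that reductant removes. If reduction makes no difference, we will investigate electrostatic binding, aggregation and surface binding.

The precaution rests on narrow evidence, and multimer formation on the chip is an inference. Some MarR proteins instead release DNA on oxidation, so we will compare binding in both states. A larger oxidized signal will not be reported as tighter binding or as cellular redox regulation.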